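When does a reassuring measurement justify skipping the final test?

Consider a small protein designed to carry a binding motif. It can be soluble, helical and heat-resistant, yet bind poorly, possibly because its helices hold the motif in the wrong position. Designers must therefore choose variants by measuring affinity, since melting temperature cannot establish it.

Consider also a corrective gene inserted beside a fluorescent reporter that has its own promoter. Many cells may glow while making almost no corrective protein, possibly because that promoter suppresses the native one. In each example, the convenient signal can be produced without the desired function.

Exercise

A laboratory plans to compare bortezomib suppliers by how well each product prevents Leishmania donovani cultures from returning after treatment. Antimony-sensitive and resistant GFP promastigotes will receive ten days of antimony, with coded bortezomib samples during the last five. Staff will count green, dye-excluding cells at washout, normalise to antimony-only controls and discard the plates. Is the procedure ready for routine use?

Solution

An intact membrane corresponds to the folded protein, and retained GFP to the glowing reporter. The function at issue is renewed multiplication, which neither requires. Counting stained cells can therefore overstate recovery and make an effective product look useless. Gene editors can redesign their reporter to track the protein, but no equivalent repair is established for this stain.

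The procedure is not ready. After these drugs, sensitive cultures can stain well yet mostly fail to regrow. Conversely, a few barely detectable resistant cells can refill a culture, so the lines may rank backwards. The cause is unknown, and the evidence covers only two lines.

Keep washed, independent cultures for every line, product and schedule. Record absolute counts, inspect weekly, and compare the fractions regrown at three weeks, with binomial intervals. Confirm that antimony-only controls recover, retain negatives longer, and report them as showing no regrowth by a stated day.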